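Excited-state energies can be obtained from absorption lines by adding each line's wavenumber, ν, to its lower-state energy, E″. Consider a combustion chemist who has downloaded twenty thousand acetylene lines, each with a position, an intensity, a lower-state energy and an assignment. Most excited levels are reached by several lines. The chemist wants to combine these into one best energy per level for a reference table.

Verify the upper states before averaging. Even standard databases can give many otherwise sound lines the wrong P/Q/R branch, and therefore the wrong upper J. Groups then mix different levels, which can defeat even a median. Identify each line in the database's parent list by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two. Resolve conflicting labels by testing E″ + ν against trusted levels, correct branch and parity, and only then group. Acetylene may be unaffected, and your count of conflicts will tell you.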